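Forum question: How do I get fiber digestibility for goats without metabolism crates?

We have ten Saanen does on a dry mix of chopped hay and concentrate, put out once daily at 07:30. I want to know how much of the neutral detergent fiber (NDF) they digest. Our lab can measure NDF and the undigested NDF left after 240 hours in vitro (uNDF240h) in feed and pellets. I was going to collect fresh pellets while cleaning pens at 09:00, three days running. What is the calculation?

Best answer: The usual approach is to collect at chore time and trust repeated days to average out the error. Its flaw is that fecal uNDF240h can follow a daily cycle, so every 09:00 sample catches the same part of it.

In dairy cows given a dry mixed ration once each morning, the marker tends to be lowest 0–4 hours after feeding and near its peak at about 12 hours. It swings proportionally more than fecal NDF, so calculated digestibility follows it, with a bias of perhaps one to three percentage points. One sample at 8 hours, or a pair at 12 and 24 hours, comes closer to their daily mean. Your collection at 1.5 hours could therefore read low. However, the cow evidence is thin and may not carry over to goats, so measure your own curve first.

1. Collect fresh pellets from several does every 3 hours around the clock for three days, labeling them by hours since feeding. Sample the ration on those days too.
2. Dry and grind the samples. For each doe, combine the three days within each time point.
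3. Pool equal dry weights from all time points into a full-day composite for each doe, keeping some of each time point separate.
4. Measure NDF and uNDF240h on a dry matter basis in the ration, time points and composites.
5. Calculate NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
6. Subtract each doe's composite result from her result at each time. Reject times whose differences consistently share one sign.
7. Sample all ten does for three days at a time that passes, or use full-day composites if none does.

This checks your timing. Checking absolute accuracy would take total fecal collection.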